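To study poor blood supply in pregnancy, researchers narrow a rat's aorta with a clip. The usual clip almost halts flow at first, but the shortfall days later is milder, probably because the body compensates. Wherever a system recovers from a shock, a delayed measurement makes the shock look gentler.

Drug formulators face a related choice.

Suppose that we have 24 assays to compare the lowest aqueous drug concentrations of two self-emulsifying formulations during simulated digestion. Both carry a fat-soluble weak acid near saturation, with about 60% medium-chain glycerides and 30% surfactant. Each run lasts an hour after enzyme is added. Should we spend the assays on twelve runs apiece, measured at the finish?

Those replicates would all come after any recovery. The enzyme acts as the clip, and drug rejoining the watery phase as the returning flow, though the mechanisms differ. Both minima could be overestimated, and the formulation that rebounds better could win undeservedly.

Such mixtures can show their highest concentration before digestion and their lowest within minutes of its start, when drug passes into a short-lived dense oil and precipitate. Run each formulation three times instead. Sample just before enzyme, at 5 minutes and at 60, stopping the enzyme immediately, and use the fourth assay for the uncentrifuged total. Treat the 5-minute value as the provisional minimum.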